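Dear Tomas,

A botanist would naturally assume that anthers which hardly take up a lignin stain contain hardly any lignin. Yet the usual stain responds chiefly to one component, and such anthers can retain lignin's natural fluorescence. Their lignin is probably just built differently.

A fly geneticist can be misled too. A common antibody finds germ cells through one species' version of a marker protein. In hybrids, young germ cells may show only the other parent's version, and get counted as lost. In both fields, something present in an unfamiliar form is recorded as missing. I thought of them on reading your plan.

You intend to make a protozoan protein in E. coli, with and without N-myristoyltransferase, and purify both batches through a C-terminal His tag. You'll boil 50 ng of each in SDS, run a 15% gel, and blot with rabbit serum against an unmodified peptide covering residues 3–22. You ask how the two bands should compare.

You also have a selective reagent and two forms, so equal amounts needn't give equal signals. The batch without transferase is the familiar form. The myristoylated batch stands where the unusual lignin and the other parent's marker stood, and you might blame its faintness on degradation or pipetting.

Be prepared for that band to be much weaker, or absent. A polyclonal can behave this way after denaturation, even though Gly2 wasn't in its immunogen. We have just one serum's example, with no established mechanism, so yours could see both. Confirm the 210 Da addition by intact mass, then probe duplicate dilution series with the serum and anti-His. If the His signals match but the serum's don't, use anti-His whenever you need total protein.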